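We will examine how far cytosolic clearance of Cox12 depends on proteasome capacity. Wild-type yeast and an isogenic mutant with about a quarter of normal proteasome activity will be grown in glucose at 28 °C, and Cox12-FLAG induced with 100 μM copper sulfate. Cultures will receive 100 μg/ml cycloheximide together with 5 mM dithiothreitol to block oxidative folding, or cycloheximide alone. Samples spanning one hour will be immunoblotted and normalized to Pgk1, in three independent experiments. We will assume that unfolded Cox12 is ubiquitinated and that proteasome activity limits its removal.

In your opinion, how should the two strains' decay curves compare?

I'll follow Cox12 from the ribosome. It is made in the cytosol, then either enters the mitochondrial intermembrane space and is trapped by disulfide formation, or is ubiquitinated and destroyed. Cycloheximide stops the supply, and dithiothreitol keeps Cox12 reduced, hindering import and retention and leaving more exposed to the proteasome.

A whole-cell blot also counts protein already inside mitochondria, which could persist or be removed by mitochondrial proteases. That pool would have to dominate the signal to hide the strain difference. With induced expression supplying excess precursor and folding blocked, I expect it mainly to raise the plateau.

Could dithiothreitol disable the degradation machinery itself? The ubiquitination enzymes use catalytic cysteines, but these need to be reduced, and their thioester intermediates are continually regenerated. At 5 mM it does stress the endoplasmic reticulum, but cycloheximide largely prevents both new secretory load and synthesis of stress proteins. Both strains get the same treatment, so erasing their difference would require another step to become limiting, which seems unlikely within an hour. Finally, Pgk1 is stable over that interval, so normalization should preserve the decay.

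I expect Cox12-FLAG to fall quickly in wild type with dithiothreitol and clearly more slowly in the mutant, with each curve scaled to its own starting signal. The initial half-life could be up to roughly fourfold longer, although assayed proteasome activity need not translate proportionally. With cycloheximide alone, more Cox12 should fold and survive in both strains, giving shallower curves and a smaller gap.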